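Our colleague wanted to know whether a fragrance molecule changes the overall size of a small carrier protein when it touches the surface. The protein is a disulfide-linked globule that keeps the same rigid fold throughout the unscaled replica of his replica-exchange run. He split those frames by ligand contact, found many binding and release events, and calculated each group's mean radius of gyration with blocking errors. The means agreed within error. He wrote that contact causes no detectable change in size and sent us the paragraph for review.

His analysis can stand. Unbound frames make a doubtful reference when a protein is disordered, because a ligand may capture the compact members of a broad ensemble and leave poorly sampled, extended ones behind. That situation calls for a separate ligand-free run. This protein holds one rigid fold, so there is no range of compact and extended shapes for binding to sort. Comparing his two groups is reasonable. He should report the difference in means, with the blocking errors combined in quadrature, and keep his conclusion as written.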